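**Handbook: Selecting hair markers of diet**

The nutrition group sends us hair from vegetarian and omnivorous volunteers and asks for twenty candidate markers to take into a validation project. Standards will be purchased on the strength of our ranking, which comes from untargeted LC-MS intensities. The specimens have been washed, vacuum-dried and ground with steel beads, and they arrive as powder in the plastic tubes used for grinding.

The powder is still in tubes that the beads have scratched. Methanol added there would extract plastic contaminants, whatever the tube grade. A good marker could then be suppressed and miss the shortlist, and no blank filter would bring it back.

1. **Pour each dry powder into a clean, tared tube and weigh it.** Leave the beads, and never scrape or rinse, since that carries contamination across.
2. Sonicate with 1 mL of methanol for one hour, using an ice bath to limit heating.
3. Centrifuge, vacuum-evaporate a fixed volume at room temperature, and redissolve in 100 µL of 1:1 acetonitrile and water to concentrate weak markers.
4. Reject features below three times their intensity in milled, mock-transferred blanks, because they may be background.
5. Compare diets using intensity divided by transferred mass, so uneven powder losses cannot distort the ranking.
6. Screen candidates for polymer series before ordering standards, because debris can travel with powder.

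The benefit is only thinly documented. Gauge it from feature counts and total signal in blanks extracted with and without transfer.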